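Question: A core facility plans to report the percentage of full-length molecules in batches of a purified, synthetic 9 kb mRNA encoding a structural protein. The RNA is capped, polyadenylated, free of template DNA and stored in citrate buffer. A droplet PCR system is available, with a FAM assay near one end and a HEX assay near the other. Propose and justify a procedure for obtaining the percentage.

Model answer: The property of interest is continuity, yet the material must be converted into something else before it can be detected. A gap introduced by conversion gives the same signal as a gap already present, and longer molecules offer more opportunities for one.

The conversion here is reverse transcription. In a tube, random hexamers produce separate cDNAs from the two ends, while oligo(dT)-primed copies may stop before the 5′ assay. Either gives single-colour droplets from intact mRNA, so the facility could understate quality, perhaps by half.

A reasonable first choice is one-step RT-ddPCR. Partition dilute RNA, reverse transcribe within the droplets, and calculate linkage with a Poisson correction to discount accidental double positives. For two regions on purified synthetic RNA, this can read only slightly below electrophoresis even at this length.

That performance is not guaranteed. A region can go uncopied inside a droplet too, and the cause of inconsistent results among laboratories is unknown. Before reporting on batches, the facility should assay a 9 kb reference of electrophoretically measured integrity and confirm that the two values are close.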